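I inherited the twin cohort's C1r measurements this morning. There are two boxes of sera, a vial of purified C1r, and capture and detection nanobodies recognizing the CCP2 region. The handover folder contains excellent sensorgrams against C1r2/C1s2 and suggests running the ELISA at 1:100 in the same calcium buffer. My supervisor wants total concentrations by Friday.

Those sensorgrams leave out C1q. My samples contain assembled C1, which probably shields the epitopes, so keeping calcium could give me blank wells. I won't trust a hundredfold dilution to undo the complex either. I'll dissociate it with 5 mM EDTA in calcium-free PBS, 0.05% Tween-20 and 0.5% BSA, using that for every serum dilution and standard. The evidence is slim, so my first plate will hold serum and purified C1r, each with and without EDTA. If only serum brightens, that points to unmasking, though I'll still need to check quantification.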